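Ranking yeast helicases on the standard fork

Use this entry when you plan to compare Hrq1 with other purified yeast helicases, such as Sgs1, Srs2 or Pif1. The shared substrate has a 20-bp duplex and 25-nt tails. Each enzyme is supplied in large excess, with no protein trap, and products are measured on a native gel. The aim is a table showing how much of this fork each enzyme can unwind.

1. Plan two mixing orders for every enzyme. This is the step that matters most. The habit of loading protein onto DNA and starting with ATP gives Hrq1 only about half the yield it reaches the other way round. Using that habit for all the enzymes looks fair, but it handicaps Hrq1. The response of the others has to be found by trying them.

2. Draw both reactions of a pair from one batch, so that differences between preparations cannot pass for an effect of order. Do this for monomeric Hrq1 too, because it shows the gain just as oligomers do.

3. Set up the ATP-first reaction. Incubate Hrq1 with ATP and MgCl2 for 5 min at 37 °C, then start with DNA. Final concentrations are 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. Check that these conditions suit the other enzymes before sharing them across the panel.

4. Set up the DNA-first partner alongside it, with fork in the preincubation and ATP as the starter. Match the time, temperature and final concentrations, so that only the order differs.

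5. Sample until each curve is flat, since a single early point confuses speed with extent. Divide the released-strand signal by the total in its lane, and correct against a no-enzyme control. Hrq1 will leave some fork intact even in the better order.

6. Compare the plateaus within each pair. Where ATP first brings no improvement, keep DNA first. If that yield is low, now look for reannealing, inactive enzyme or ATP depletion.

7. Treat the values as multiple-turnover yields. Curves started with DNA include the binding step, so single-turnover questions need a separate, preloaded assay.

8. Build the ranking with the ATP-first plateau wherever it is higher, and list the mixing order beside every entry.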